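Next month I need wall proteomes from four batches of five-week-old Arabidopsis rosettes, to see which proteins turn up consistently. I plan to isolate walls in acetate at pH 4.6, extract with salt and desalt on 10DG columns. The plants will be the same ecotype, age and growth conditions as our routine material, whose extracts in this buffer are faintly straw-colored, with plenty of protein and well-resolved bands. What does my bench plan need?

The faint straw color of our routine extracts is what counts here, together with their yield and bands. It tells me that this buffer already suits this tissue.

The age and pH do remind me of Marchantia. Its five-week-old tips give wall extracts that go nearly black even with DTT, and 10DG columns leave them dark. For that material I would try 10 mM TCEP, 20 mM DTT and PVPP from the moment of grinding, alongside a control without TCEP at matched pH. But the aim would be a pale extract with good protein, and I have that with my rosettes. Whatever drives the liverwort's browning, I have nothing here to correct.

My steps will be the ordinary ones.

1. I'll grow all four batches under our normal conditions, harvest at the same time of day and record fresh weights.
2. I'll make our usual acetate and sucrose buffer, confirm pH 4.6, chill it and add the usual supplements, including protease inhibitors, just before use.
3. I'll grind each batch cold, with our standard tissue-to-buffer ratio and blending time.
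4. I'll sediment the walls through the sucrose solutions and wash them thoroughly with acetate buffer to remove soluble cell contents.
5. I'll extract with our regular salt solutions, spin out the walls and pool the supernatants within each batch.
6. I'll desalt on equilibrated 10DG columns, noting each sample's appearance as I always do.
7. I'll measure protein and run an equal amount from each batch on SDS-PAGE.
8. I'll freeze aliquots, digest equal amounts and submit them for mass spectrometry, then tabulate the proteins found in all four.

No plants need to be set aside for comparing buffers. I'll sow on Monday and use the existing protocol.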